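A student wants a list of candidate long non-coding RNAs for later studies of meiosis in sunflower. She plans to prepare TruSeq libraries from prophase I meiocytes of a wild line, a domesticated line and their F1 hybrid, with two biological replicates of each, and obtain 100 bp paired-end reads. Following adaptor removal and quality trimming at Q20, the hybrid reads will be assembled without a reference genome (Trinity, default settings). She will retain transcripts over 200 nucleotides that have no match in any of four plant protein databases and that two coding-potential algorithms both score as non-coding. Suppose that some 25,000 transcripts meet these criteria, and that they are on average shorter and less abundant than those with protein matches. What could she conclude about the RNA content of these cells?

My first question is whether Trinity could have invented most of these sequences, since a nonsense contig would pass every filter. But it builds contigs from overlapping stretches of real reads. Its usual errors are fragmentation, redundant variants and chimeras, and a chimera of coding transcripts would generally keep a protein match and be discarded. To overturn the result, it would have to fabricate well over ten thousand sequences from trimmed, paired reads, which I find implausible. Mapping the independently sequenced parental reads back would readily show which contigs have support.

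I take fragmentation and redundancy more seriously. A detached untranslated region looks non-coding, and the hybrid's two alleles can assemble separately. Poorly covered fragments are also short and scarce, so that pattern, although typical of long non-coding RNAs, is weak confirmation. These effects could inflate the count appreciably, but even a severalfold reduction would leave thousands of candidates, which is credible for a large, repeat-rich plant genome. Grouping variants and checking their positions against a sunflower genome would refine the list.

I think she can conclude that prophase I meiocytes contain a large, diverse population of apparently non-coding transcripts, generally shorter and less abundant than the coding ones, and that her roughly 25,000 sequences are a reasonable candidate list. That number counts assembled transcripts rather than distinct genes, and it does not establish function or specificity to meiosis. I would start the later studies with candidates supported in both hybrid replicates and at least one parent.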